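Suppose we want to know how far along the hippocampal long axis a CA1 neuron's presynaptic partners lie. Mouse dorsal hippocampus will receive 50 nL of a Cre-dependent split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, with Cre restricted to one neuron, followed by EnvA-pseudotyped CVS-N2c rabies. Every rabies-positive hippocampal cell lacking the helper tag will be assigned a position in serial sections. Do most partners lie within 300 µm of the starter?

Before measuring distances, establish how many of these cells could appear without a starter. Under these conditions, rabies labels up to about 20 cells per brain even without Cre. They lack clear tag staining and so pass for inputs. Because they lie near the injection, they can make connectivity look more compact than it is.

Prepare a few mice without Cre, matching virus lots, doses and survival time, since labelling in Cre-injected brains grows with time. Map their cells, counting local and distant ones separately. The medial entorhinal cortex stays free of background, but any other distant region needs checking.

Next, subtract the highest local control count from both the group supporting the claim and the local total. Suppose 33 of 55 cells lie within 300 µm and the highest control has 17. The nearby share falls from 60% to 16 of 38, or 42%. This is a deliberately severe test, and 42% is not a validated estimate of connectivity.

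Claim that most partners lie nearby only if the majority survives. With these numbers, withhold the claim.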